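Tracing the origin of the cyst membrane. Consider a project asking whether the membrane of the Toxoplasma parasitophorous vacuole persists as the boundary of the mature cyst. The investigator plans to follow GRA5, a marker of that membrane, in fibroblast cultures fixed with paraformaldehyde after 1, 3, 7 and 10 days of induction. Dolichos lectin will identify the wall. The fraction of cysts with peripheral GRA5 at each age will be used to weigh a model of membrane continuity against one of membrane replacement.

The inference depends above all on how long the fixed cysts spend in detergent. When 0.01% saponin is present in every buffer, young cysts keep their peripheral GRA5 staining, but roughly one in five lose it at a week and the majority at ten days. Triton X-100 removes it from almost all cysts aged 7 to 10 days. This artifact, which presumably reflects extraction of the protein, produces just the decline that membrane replacement predicts. Handling every sample identically offers no protection, because susceptibility itself changes with age.

Begin by fixing at least two coverslips per time point in 4% paraformaldehyde for 10 minutes, then quench them with 0.1 M glycine. Give one a single 10-minute pulse of 0.01% saponin. Carry out its blocking, antibody incubations, lectin staining and washes entirely without detergent. This series preserves the peripheral marker and supplies the measurement on which the models are compared.

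The pulse permits wall labeling on days 7 and 10, but not on days 1 and 3. Young cysts on these coverslips can be located, for example, by transmitted light and confirmed with a bradyzoite reporter where one is available.

Permeabilize the companion coverslips more strongly, for 30 minutes at room temperature in 3% fetal bovine serum with detergent, and retain that solution during staining. Day 1 requires 0.2% Triton, which reveals the wall at some cost to peripheral GRA5. Use 0.01% saponin for the later ages. The companions also give a view of the matrix, where the pulse may leave protein undetected. Their internal puncta should not be counted as evidence of trafficking.

Finally, acquire images at matched settings and score the periphery blind. A rim that persists in the pulsed series is consistent with continuity, although one marker cannot prove it. A decline in that series calls for a fluorescently tagged protein imaged without detergent. If the decline appears only in the companions, reject it as evidence for membrane replacement.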